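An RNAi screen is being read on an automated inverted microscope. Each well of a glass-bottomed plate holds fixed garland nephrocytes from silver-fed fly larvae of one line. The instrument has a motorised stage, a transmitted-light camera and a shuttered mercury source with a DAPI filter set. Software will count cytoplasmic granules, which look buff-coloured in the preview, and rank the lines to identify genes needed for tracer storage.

Suppose the software counts a granule when its contrast, C = (background intensity − granule intensity) / background intensity, exceeds a threshold. Yellowish silver has low C, so a direct scan can make a normal line look defective.

UV permanently browns the inclusions, raising C. Counts therefore depend on dose, D = irradiance × time, as well as on storage. To compare wells, D must be equal everywhere, and preferably high enough that darkening has levelled off.

The acquisition sequence follows. Autofocus in transmitted light, because DAPI autofocus would add a variable dose. Open the shutter through the DAPI set for a fixed time, close it, and acquire a brightfield stack with constant camera settings. Do this at every position, with a warmed lamp, unchanged optics and no overlap between illuminated areas.

About 10 seconds has worked with a 100 W lamp, but your irradiance may differ. Image a spare control well after 0, 5, 10, 20 and 40 cumulative seconds and use the start of the plateau. Exposed silver-free wells should show no brown granules. Rank by counts, as darkness may not track silver mass.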